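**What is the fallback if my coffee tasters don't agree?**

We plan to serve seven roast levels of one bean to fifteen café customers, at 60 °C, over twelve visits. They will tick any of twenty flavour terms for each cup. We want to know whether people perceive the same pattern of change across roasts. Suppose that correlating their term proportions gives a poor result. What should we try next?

**Best answer**

That correlation requires two things at once: that people notice the same change, and that they give it the same name. Wherever naming is left to the observer, the second can fail while the first holds, and the score falls just the same.

One customer might trade "fruity" for "smoky" at the fifth roast, while another trades "sharp" for "burnt". You could conclude that roasting affects each palate differently when both have drawn the same boundary. That is only a suspicion for your tasters, but you can test it without brewing more coffee.

Don't spend time removing each term's baseline, since no subtraction moves a rise in "smoky" into the "burnt" column. Matching terms can greatly understate agreement, so compare how far apart each person puts the roasts. Make a roast-by-term table of proportions for each customer, calculate the Euclidean distances between its rows, and keep the 21 unique values. Correlate these between customers and average the results. For a chance level, shuffle each person's roast labels, moving the distance matrix's rows and columns together. If wording is hiding agreement, the distance correlation should clearly exceed both chance and the term correlation.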